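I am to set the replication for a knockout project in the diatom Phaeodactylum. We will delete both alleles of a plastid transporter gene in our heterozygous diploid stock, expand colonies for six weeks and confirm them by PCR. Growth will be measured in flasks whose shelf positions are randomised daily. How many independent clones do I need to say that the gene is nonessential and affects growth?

Uneven lighting would be most people's first thought, but randomising the shelves deals with it.

What bothers me is the long period of division before anything is measured. Under a handicap, even rare cells that get around it can become the whole sample. Something similar may explain why repressing a bacterial feeding gene from inoculation can slow growth less than repressing it later: the weakly repressed cells possibly take over.

Our handicap is the deletion, and differing homologs offer a conceivable way around it. In Candida albicans, independent, PCR-confirmed nulls can all have lost heterozygosity on a chromosomal scale, possibly because only those survive. I don't know that our diatom does this. If it does, extra clones would just repeat the error, and their agreement would show neither that our stock can live without the transporter nor that the deletion changes growth.

So I can't fix the number by statistics alone. I'll provisionally budget for three nulls, and sequence them before the growth assays, with the immediate parent, single-allele deletions and unrelated edits cultured equally long. I'll map where allele fractions leave 0.5 for 0 or 1, and ask whether those tracts are peculiar to nulls. Only nulls with parental heterozygosity and no other suspect changes will count as replicates. If none qualifies, I'll schedule individual add-backs for function, and shutoff of a covering copy in a verified heterozygous background for essentiality.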